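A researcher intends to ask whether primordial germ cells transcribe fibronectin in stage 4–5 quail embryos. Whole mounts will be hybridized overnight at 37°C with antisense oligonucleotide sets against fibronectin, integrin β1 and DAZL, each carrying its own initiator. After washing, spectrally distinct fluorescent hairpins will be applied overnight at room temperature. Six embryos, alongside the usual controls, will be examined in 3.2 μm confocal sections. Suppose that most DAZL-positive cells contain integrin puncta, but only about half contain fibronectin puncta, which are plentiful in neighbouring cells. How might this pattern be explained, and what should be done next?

The obvious reading is that primordial germ cells do express fibronectin, but unevenly. DAZL identifies the germ cells, most contain integrin β1 mRNA, and about half also contain detectable fibronectin mRNA. The plentiful signal in neighbouring cells shows that the fibronectin probes work and reach the tissue, while the integrin puncta show that the germ cells are accessible and retain their RNA.

This reading would be undone if the puncta were not RNA. Early embryonic cells contain autofluorescent yolk, and hairpins can stick or occasionally polymerize without an initiator. However, the usual controls for this method, embryos without probes and with hairpins alone, reveal exactly these signals when imaged at the same settings, and puncta are scored against that background. Yolk also tends to fluoresce in several channels at once, and stray hairpins have little reason to label fibronectin's channel heavily in neighbouring cells while sparing half of the germ cells. Distinct puncta above control levels are therefore good evidence of transcripts.

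The uneven pattern could reflect transcription in bursts, low expression that leaves some cells below detection, or germ cells in different states, such as those beginning to leave the hypoblast. A fixed embryo captures only one moment, so it does not imply two permanent types of germ cell.

The next step is to count puncta through the full depth of each DAZL-positive cell, keeping within its outline, and to compare counts with position and stage across the six embryos. This will show whether expression is graded or falls into two groups. Intronic probes would reveal which cells are transcribing at that moment, and immunostaining would show whether they contain the protein.

The straightforward reading holds: germ cells at stages 4–5 transcribe fibronectin, with detectable message in roughly half of them.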